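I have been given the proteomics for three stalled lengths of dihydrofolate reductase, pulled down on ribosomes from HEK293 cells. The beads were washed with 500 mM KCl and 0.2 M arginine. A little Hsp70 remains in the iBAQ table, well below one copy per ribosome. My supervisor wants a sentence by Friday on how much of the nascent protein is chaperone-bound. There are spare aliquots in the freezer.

First I must find out what Hsp70 is touching. I'll exchange the aliquots into arginine-free buffer, crosslink with DSBU, and search against every protein present. That wash can strip off the 40S, and Hsp70 may then grab uncovered proteins such as eL24, so my number isn't necessarily a floor. I'll also look for depleted small-subunit iBAQ values and compare the three lengths. If occupancy is flat and Hsp70 links only to the ribosome, while the chain links elsewhere, I'll write "probable ribosome-associated background." The precedent is slim, and binding in cells would remain open.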